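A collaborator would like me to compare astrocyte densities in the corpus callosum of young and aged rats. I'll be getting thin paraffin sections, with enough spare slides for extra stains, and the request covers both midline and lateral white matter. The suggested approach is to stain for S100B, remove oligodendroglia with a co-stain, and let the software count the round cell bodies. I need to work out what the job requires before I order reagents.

A quick S100B count could mistake a difference in labeling for a difference in astrocyte number. In thin paraffin sections from young adult mice, S100B can miss a third or more of GFAP-positive cells in the lateral callosum while labeling nearly all at the midline. For my rats that is a risk to check, and I can't borrow the mouse figure as a correction.

I'll include GFAP by default, without assuming that it is complete, and count fixed midline and lateral positions separately. First I'll co-stain about three rats per age for S100B, GFAP and DAPI, ideally with SOX9. In blinded z-stacks taken with identical settings, I'll count confirmed astrocyte cell bodies lacking S100B, using the midline as my intended positive control.

If a gap shows up only in flat images, I'll fix the scoring and keep S100B. I'll also keep it if it misses few astrocytes at both ages. If it misses many, or the share changes with age, I'll switch to the marker or combination with better local coverage.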